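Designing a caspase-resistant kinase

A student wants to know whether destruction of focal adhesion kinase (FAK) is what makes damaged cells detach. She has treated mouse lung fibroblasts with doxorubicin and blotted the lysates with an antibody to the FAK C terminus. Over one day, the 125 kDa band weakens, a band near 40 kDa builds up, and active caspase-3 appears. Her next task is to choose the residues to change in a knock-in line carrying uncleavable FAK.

The usual approach is to estimate the cut position from the small band's size and mutate nearby aspartates. Its flaw is that nothing yet shows a cut. DNA damage can activate an internal promoter that produces FAK-related non-kinase (FRNK), a roughly 40 kDa protein identical to the end of FAK, while FAK itself is lost separately. Caspases may be active throughout without generating the band. If so, it will appear whichever aspartate is changed.

Before designing mutants, proceed as follows.

1. Locate the antibody epitope relative to FRNK, which begins at FAK methionine 693, and choose a time when the band is strong.
2. Test whether the band needs its supposed parent. This matters most. Treat cells in which an upstream exon disruption eliminates FAK but spares the FRNK transcription unit, checking both the allele and the absence of full-length protein. A band induced there cannot be a FAK fragment.
3. Treat normal cells in the presence of QVD-OPh and verify that caspases are blocked. FRNK will persist.
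4. Add actinomycin D (0.2 µg/mL) or cycloheximide (5 µg/mL) with the drug. Both suppress FRNK, but they can also alter apoptosis, so this evidence is only supportive.
5. Measure RNA by RT-PCR. Induction raises FRNK's unique noncoding first exon and the shared region, leaving a FAK-only region unchanged.
6. Delete the FRNK-specific noncoding region. The band should disappear while FAK expression remains.

If the band is FRNK, investigate FAK loss as a separate problem. Protection by E64d and colocalization with LAMP2 would suggest lysosomal degradation, although E64d also inhibits calpains.

Many cell lines do not induce FRNK, and true cleavage does occur. The knock-in becomes a sensible investment once the band proves to require both full-length FAK and caspase activity.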